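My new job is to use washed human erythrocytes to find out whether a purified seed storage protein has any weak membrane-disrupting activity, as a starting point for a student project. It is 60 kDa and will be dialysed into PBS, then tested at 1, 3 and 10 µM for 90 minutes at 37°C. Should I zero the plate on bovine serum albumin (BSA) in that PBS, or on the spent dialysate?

Either choice declares one set of wells to be undamaged. If those wells are already suffering the kind of harm I'm looking for, the comparison cancels it and understates the effect. I remember this from malaria parasites engineered so that withdrawing a drug depletes a transport protein. The control kept on the drug can already transport poorly, possibly because expression isn't fully restored, and the protein then looks unimportant.

Dialysate matches the salts beautifully, but it leaves cells with no protein around them, and washed cells can lyse appreciably that way. Added protein can reduce this, probably by coating surfaces and protecting membranes. If my protein prevents some lysis and causes some, it could tie with dialysate, and we'd drop a real activity.

I'll zero on BSA, because a tie with buffer can't establish absence of hemolysis. I'll make it up in the dialysate at 1, 3 and 10 µM, and calculate 100 × (test − BSA)/(full lysis − BSA) at each dose. Dialysate alone gets reported separately. Any small excess will need a dose response and a second inert protein before I believe it.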